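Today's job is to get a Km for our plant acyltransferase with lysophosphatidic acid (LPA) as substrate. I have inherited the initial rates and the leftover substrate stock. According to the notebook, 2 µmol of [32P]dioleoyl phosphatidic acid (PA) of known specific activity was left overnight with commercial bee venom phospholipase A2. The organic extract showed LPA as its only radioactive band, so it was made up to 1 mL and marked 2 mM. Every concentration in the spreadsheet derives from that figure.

I should remeasure the stock and check its composition before fitting anything. The 2 mM assumes that all the vanished PA ended up as LPA. Bee venom enzyme can also produce monoglyceride, apparently through a contaminating phosphatase. That product is unlabelled and the freed 32P leaves in the wash, so the lane looks perfect either way. If the stock is weaker than marked, my Km will be too high by the same factor.

1. I will count the LPA from a measured aliquot and divide by the PA's decay-corrected specific activity. This is the key number, and it is valid because destroying some LPA leaves the specific activity of the rest unchanged.

2. I will develop another aliquot in 60:40:1 hexane/diethyl ether/acetic acid with monoglyceride, diglyceride and fatty acid markers, and view it with primuline. Diglyceride would suggest that PA lost phosphate too.

3. I will run a small time course with the same enzyme lot and an enzyme-free tube, counting the input and both phases. Butanol re-extraction will separate stray aqueous LPA from inorganic phosphate. I cannot borrow a correction, because the phosphatase has only been inferred and no usual loss is established.

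4. From those counts, f = (digest phosphate − control phosphate) / input. If all the PA went through LPA, 2 µmol gave 2(1 − f) µmol of LPA, 2f µmol of monoolein and 2 µmol of oleic acid before extraction losses. This explains a shortfall, but I must not apply it again to the concentration from step 1.

5. If free phosphate and monoolein are both negligible, I will treat the stock as LPA plus oleic acid and fit against the measured concentrations.

6. Otherwise, I will purify the LPA on a preparative plate, restain it, requantify it and repeat the rates. Rescaling the axis cannot undo any effect monoolein had on the acyltransferase. Future batches will get a shorter digestion or less enzyme.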